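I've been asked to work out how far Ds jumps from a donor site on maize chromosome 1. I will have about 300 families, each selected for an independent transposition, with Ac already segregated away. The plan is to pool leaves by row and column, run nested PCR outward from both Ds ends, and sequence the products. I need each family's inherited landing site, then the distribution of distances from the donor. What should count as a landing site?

My instinct is to demand two junctions and a respectable read count. But with Mutator in maize, high-cycle nested PCR leaves about a quarter of sites one-ended and spreads counts over a several-hundredfold range, plausibly through sequence-dependent amplification. If Ds does likewise, I would lose many jumps, and any tendency for those losses to cluster would distort my distances. Mutator insertions detected in both their pools usually agree within twofold, which makes recurrence attractive evidence. Ds is another element, though, so I need to measure its end bias before fixing a filter.

Without Ac, these plants should be inactive, and I'll verify that. I'll still take row and column tissue from opposite leaves, as I wouldn't expect one somatic event to reach both.

Ds makes an eight-base duplication, so I'll shift reverse-read starts seven bases left, rather than the eight used for Mutator. I'll tabulate the ends separately to see the bias, then sum them and divide by pool totals.

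After masking the donor and resident Ds copies, I'll provisionally call anything in exactly one row and one column. One end is enough to give a coordinate. I won't insist on typical abundance or twofold agreement. Sites appearing only in rows or only in columns look somatic and can be set aside. Those in several of each need genotyping before I assign families.

Then I'll count the one-ended or weak calls and test about 20 by locus-specific PCR, with about 20 strong, two-ended calls for comparison. I need several siblings for each, or segregation could make a true call seem false.

For accepted sites on chromosome 1, distance is the absolute difference between landing and donor coordinates. I'll tally other chromosomes separately. If the two classes confirm about equally, both go into the histogram. If not, weak and one-ended sites go in only after individual confirmation.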